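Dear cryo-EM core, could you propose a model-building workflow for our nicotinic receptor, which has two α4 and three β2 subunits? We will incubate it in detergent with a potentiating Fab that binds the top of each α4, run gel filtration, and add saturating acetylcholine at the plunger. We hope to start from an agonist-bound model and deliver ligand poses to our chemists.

The workflow depends on one feature of your preparation: an activator's ally arrives before the activator itself. In proteins whose sites close on activation, that may seal the sites while they are vacant, with movement through the subunit doing the work.

Each α4 carries loop C, the lid of an acetylcholine pocket, and your Fab contacts both. An agonist-bound model could therefore fit the backbone beautifully while handing your chemists poses for ligands that are largely absent. You would also have no uncontacted pocket as an internal standard.

This is only a suspicion for your Fab. It comes from the related GABAA receptor, where a potentiator added first apparently shuts the contacted subunit's pocket remotely and keeps agonist out. Please send a sample preincubated with acetylcholine before the Fab, with agonist maintained through gel filtration, alongside your planned one, and give us the incubation times. We will refine both without symmetry, strip the ligands from the starting model, and score lid closure separately from ligand density. Closed pockets lacking density only in the Fab-first map would support exclusion, and we would then build poses from the acetylcholine-first map alone.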